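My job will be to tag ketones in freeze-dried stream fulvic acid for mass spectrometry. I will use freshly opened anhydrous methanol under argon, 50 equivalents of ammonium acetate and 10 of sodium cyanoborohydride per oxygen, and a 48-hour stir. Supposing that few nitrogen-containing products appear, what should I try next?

Moisture is the usual suspect, but dry sample, dry solvent and argon make it unlikely.

I would, however, be starting from a heavy treatment without knowing what a light one gives. When output rises and then falls with effort, disappointment can come from either side. Lung organoids forced hardest to mature can, for unknown reasons, become too unhealthy to yield many live cells. My dose could similarly be costing me amines, and doubling it would be a move in the wrong direction.

In river material, 50/10 gives about half the labelled signal of 10/2, almost as little as a fivefold underdose. This is unexplained, and my sample's optimum may differ. So I will go down, trying 10/2 and 2/0.4 beside the original, and pick the dose where nitrogen-containing signal and extracted nitrogen are both greatest. Only then will I try 168 hours, which buys conversion at the expense of recovered carbon.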